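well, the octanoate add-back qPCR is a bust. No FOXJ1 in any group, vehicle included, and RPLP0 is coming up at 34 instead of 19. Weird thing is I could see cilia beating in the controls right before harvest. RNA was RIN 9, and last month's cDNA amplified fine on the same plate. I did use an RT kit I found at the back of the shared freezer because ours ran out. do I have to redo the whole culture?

No, your RNA should be fine. That borrowed RT kit almost certainly failed: RPLP0 is 15 cycles late, roughly 30,000-fold down, so FOXJ1 would be undetectable, and the old cDNA clears the qPCR reagents.

1. Get a fresh or recently proven kit and redo the RT on one vehicle sample, alongside RNA that worked before and a no-RT control. Use your usual input, and check whether the primers need adding separately, since omitting them would look just like this.
2. If RPLP0 returns to about 19, redo all the samples together.
3. If only the old RNA works, requantify yours and dilute or column-clean it to remove inhibitors.

If RNA is short, 100 ng per reaction is usually plenty, provided you match the input across groups.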